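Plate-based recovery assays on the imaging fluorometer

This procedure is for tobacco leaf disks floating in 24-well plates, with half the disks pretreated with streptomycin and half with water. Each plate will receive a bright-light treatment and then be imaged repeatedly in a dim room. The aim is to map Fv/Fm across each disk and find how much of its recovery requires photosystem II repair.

1. Set up matching plates for pigment analysis, with replicates of both treatments for each time point. Streptomycin slows zeaxanthin epoxidation in detached tobacco leaves after moderate stress, even when Fv/Fm matches controls, and largely stops it after severe stress. Fv/Fm images miss this retention just as spot readings do.
2. Infiltrate dark-adapted disks with 3 mM streptomycin or water for 1 h, then float and illuminate all plates alike, so that the pigments represent the imaged tissue.
3. Harvest before exposure, at its end and during 4 h of dim-light recovery, or 16 h after severe stress. The recovery samples matter most because retention appears then.
4. Darken for 5 min, image and freeze in liquid nitrogen to preserve the pigment state.
5. Extract in acetone, centrifuge, filter and run reversed-phase HPLC to separate violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z).
6. Compare de-epoxidation, 100 × (Z + 0.5A)/(V + A + Z), between treatments. Expect higher recovery values with streptomycin. When you find them, caption the maps as streptomycin-sensitive recovery confounded by zeaxanthin retention.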